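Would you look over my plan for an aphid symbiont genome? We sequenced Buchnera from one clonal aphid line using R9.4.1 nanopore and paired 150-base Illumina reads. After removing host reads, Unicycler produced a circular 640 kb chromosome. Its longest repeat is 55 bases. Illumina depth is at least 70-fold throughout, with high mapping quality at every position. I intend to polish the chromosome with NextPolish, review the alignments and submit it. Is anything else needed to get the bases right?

Your plan is sound. The thing I checked was whether any part of the chromosome lies beyond the reach of your short reads.

Many bacteria carry multiple long, nearly identical rRNA operons or insertion sequences. Short reads map ambiguously there, which probably explains why some errors survive Illumina polishing. For such genomes with R9.4.1 data, it pays to run medaka before NextPolish, even though it temporarily adds many homopolymer indels.

Your longest repeat is only 55 bases, so a 150-base read spans it with unique sequence to spare. Your depth and mapping quality confirm that the whole chromosome is accessible. The reason for the medaka detour is absent, and you can proceed directly.

1. Save the Unicycler chromosome unchanged, so that you can trace every later edit.
2. Trim adapters and poor-quality ends from the Illumina pairs, if you have not already, and continue to use the host-filtered reads.
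3. Run NextPolish with those short reads. One round will often be enough. If it makes changes, repeat it until the sequence settles, for up to four rounds.
4. Map the short reads back to the polished chromosome. Confirm that coverage remains continuous, and look for positions where most reads contradict the sequence. Check the join of the circle too, rotating the start position if necessary.
5. Inspect each edited position and any remaining conflict. Give long runs of A or T particular attention, since Buchnera has many. Where the platforms disagree on a run's length, favor well-aligned Illumina reads that span it, because R9.4.1 reads often miscount homopolymers.
6. Annotate and submit the polished sequence, recording the software versions and the number of rounds.

If NextPolish changes little or nothing, that is reasonable for a chromosome that short reads cover so completely. Revisit the choice if a later genome has repeats that your read pairs cannot span.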